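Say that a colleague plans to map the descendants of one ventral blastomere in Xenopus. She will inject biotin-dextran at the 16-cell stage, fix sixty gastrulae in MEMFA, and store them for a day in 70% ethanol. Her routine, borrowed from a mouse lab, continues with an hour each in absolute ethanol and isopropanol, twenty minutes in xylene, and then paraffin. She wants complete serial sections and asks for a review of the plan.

The step to reconsider is the twenty minutes in xylene. Clearing is usually kept brief for fear of brittleness, but it may be too brief here. Bench experience is that yolk-rich early Xenopus embryos cut better after an overnight soak, and biotin-dextran stays detectable.

She has embryos to spare, so she should dehydrate a dozen together and give half twenty minutes and half 12–16 hours in pure xylene. Both groups then get one hour in paraffin at 65°C. If a blind count shows more intact sections per embryo after overnight clearing, she should process the rest that way.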